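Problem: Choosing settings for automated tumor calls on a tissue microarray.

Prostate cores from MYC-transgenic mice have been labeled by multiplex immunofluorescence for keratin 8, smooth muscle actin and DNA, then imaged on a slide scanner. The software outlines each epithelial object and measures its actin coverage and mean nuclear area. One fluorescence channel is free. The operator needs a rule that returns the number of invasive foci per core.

Put keratin 5 or p63 in the free channel, and accept an object as definite carcinoma only if it both infiltrates and entirely lacks basal cells. Verify this by eye and on a deeper section, using benign glands as staining controls. Low actin coverage should only flag objects for review, because noninvasive cribriform glands are often almost bare of muscle yet retain scattered basal cells. Keratin 8 labels both states. Set no minimum nuclear size, since the earliest invasive buds leave cribriform glands with less atypia than intraepithelial neoplasia shows. Tally those buds separately.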